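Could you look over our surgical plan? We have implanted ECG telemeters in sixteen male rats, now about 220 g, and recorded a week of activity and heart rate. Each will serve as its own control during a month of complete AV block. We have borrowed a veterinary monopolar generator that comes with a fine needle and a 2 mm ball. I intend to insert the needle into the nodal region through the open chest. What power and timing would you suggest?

Make a smooth, round-ended electrode from 0.8 mm wire, and keep it on the outside of the heart. Neither supplied attachment suits this job. The needle is liable to bond to heated muscle and leave a lethal tear when removed, while the ball is wide enough to burn the aorta. You can get durable block without entering the tissue.

1. Secure about 3 cm of the wire to the handpiece with insulating tape.
2. Enter the right third intercostal space and hold back the auricle with a pointed swab.
3. Touch down gently between the fat pad and aortic root, leaving visible clearance from the vessel.
4. Start with 20 W of coagulation current for 5 seconds.
5. Wait a minute, and give one more application only if block is absent.
6. Monitor closely for two hours for bleeding or returning conduction.

Laboratories have not all had the same outcomes, and your generator is untested, so try this in a few animals first. Use their telemetry to check for intermittent conduction throughout the month.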